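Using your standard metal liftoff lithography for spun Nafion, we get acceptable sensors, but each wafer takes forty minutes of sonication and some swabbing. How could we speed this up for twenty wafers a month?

I'd first try much thicker resist, 15 to 20 µm of AZ 4620 or similar. Metal liftoff relies on directional deposition leaving the resist sidewalls exposed. Even submicron Nafion starts as a far thicker liquid layer, which can submerge thin resist and dry into a sheet that you have to tear. Deep wells help isolate each pad as it dries.

Start with one part 5% Nafion to five parts isopropanol, spin at 750 to 1000 rpm for 3 to 10 seconds and cure at 120 °C for 20 minutes. Aim for the thinnest acceptable film, and postpone any hotter anneal until after stripping. The time saving is uncertain, so check stripping, edges and pad thickness on a coupon with your smallest features. Then soak a whole cassette in your usual remover for a few hours, covered, and sonicate briefly in a fresh bath.

If you still need to swab, coat first and etch:

1. Spin and bake Nafion on the wafer without resist. Recheck thickness, since it no longer pools in openings.
2. Apply positive resist two to three times thicker than the Nafion, and at least 1.5 µm. Bake at 90 to 100 °C. If it dewets, try a few seconds of gentle plasma first.
3. Expose and develop so that resist stays over the sensors. This needs the opposite mask polarity or resist tone from liftoff.
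4. Etch in oxygen RIE, starting around 50 to 100 W and 100 mTorr. Expect minutes for a submicron film. Measure clearance on a coupon and add 20%. Protect exposed carbon or silver electrodes, which the plasma attacks.
5. Strip briefly in acetone and rinse in water. Developer cations exchange into Nafion, so recondition in dilute acid if the electrodes tolerate it, or in your working electrolyte.

With either route, compare sensitivity, selectivity and response time with your current sensors before committing. If resist processing harms them, etch through a shadow mask, or dispense Nafion directly onto sites a few hundred microns or larger.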